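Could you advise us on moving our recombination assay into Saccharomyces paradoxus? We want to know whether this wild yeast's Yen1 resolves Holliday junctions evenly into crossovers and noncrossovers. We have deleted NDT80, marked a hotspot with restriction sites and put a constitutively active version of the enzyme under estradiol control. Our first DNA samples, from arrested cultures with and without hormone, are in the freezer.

First check whether noncrossovers keep rising without hormone. In arrested S. cerevisiae, breakage continues, and induced nucleases probably cut future noncrossover intermediates, so control subtraction can manufacture crossover bias.

If yours rise, build a Rec104 anchor-away strain, in which rapamycin stops new breaks. Let junctions accumulate normally, add rapamycin, and induce Yen1 only after both products level off. Establish the timing in your species, and keep a rapamycin-only culture to verify the plateau. Then divide the induced culture's crossover gain by its noncrossover gain, both measured from induction. Even resolution gives about one.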